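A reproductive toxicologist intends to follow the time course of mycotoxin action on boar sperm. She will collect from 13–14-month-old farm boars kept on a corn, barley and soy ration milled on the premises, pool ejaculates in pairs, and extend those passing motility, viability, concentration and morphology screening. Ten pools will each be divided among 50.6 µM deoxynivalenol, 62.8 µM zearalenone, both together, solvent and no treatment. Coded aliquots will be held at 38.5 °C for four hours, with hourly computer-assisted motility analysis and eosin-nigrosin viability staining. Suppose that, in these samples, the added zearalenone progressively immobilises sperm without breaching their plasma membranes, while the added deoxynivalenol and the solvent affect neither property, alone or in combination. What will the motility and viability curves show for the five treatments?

Starting at the source, a home-milled grain ration could contain both mycotoxins, so the boars may have some prior exposure. For that to obscure your comparison, it would have to leave the sperm badly impaired or carry over toxin at levels approaching your additions. Dietary exposure would ordinarily give body-fluid concentrations in the nanomolar range, roughly a thousandfold or more below your doses, before dilution in extender. Screening removes poor ejaculates, and splitting each pool gives all five treatments the same history. It should not alter the pattern.

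In the tubes, some zearalenone may bind to plastic or seminal proteins, making the free concentration lower than 62.8 µM. That matters when quoting potency, but you have supposed that enough reaches the sperm to immobilise them, and that deoxynivalenol does not modify this.

At the readout, the question is whether immobilised cells get lost or counted as dead. With the aliquots mixed before sampling, they remain in both denominators. The motility analysis scores them as immotile, while eosin enters only cells with damaged membranes. An immobile sperm with an intact membrane stays unstained and is scored as viable. Any staining damage or ageing over four hours should be shared across treatments.

You should therefore see two groups of motility curves from a common starting point. Untreated, solvent and deoxynivalenol samples will overlap, staying relatively high with whatever gradual decline incubation at 38.5 °C causes. Zearalenone alone and the combination will fall progressively below them and overlap each other. All five viability curves will run together, flat or declining modestly. The widening gap between viability and motility in the two zearalenone treatments represents membrane-intact but immotile sperm.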